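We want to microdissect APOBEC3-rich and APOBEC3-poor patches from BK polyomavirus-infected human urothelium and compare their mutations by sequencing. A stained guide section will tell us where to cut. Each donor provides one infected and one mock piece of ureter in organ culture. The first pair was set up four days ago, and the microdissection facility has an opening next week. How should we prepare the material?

Tissue taken for next week's opening would probably give an almost blank guide section, wrongly suggesting that there are no APOBEC3-rich patches to collect. The schedule follows from how those patches form.

Quiescent urothelium first makes viral proteins with little visible response, so large T antigen and VP1 can be widespread at day 14 while APOBEC3 is nearly absent. Later, infected cells show lytic changes and are pushed out of the surface. APOBEC3 appears around these cells, mostly in neighbours without viral proteins. Your patches therefore require active extrusion, which takes about three weeks.

1. Fix both pieces at about day 21, when infected cells are still plentiful.
2. Check several levels for nuclear inclusions, dissolving nuclei and departing VP1-positive cells.
3. Co-label APOBEC3 and VP1 on the guide sections.
4. Collect infected cells, their neighbours, distant cells and mock epithelium separately.

This timing has only limited, qualitative support. If extrusion and APOBEC3 are missing, culture the next donor's tissue longer, provided mocks stay healthy. Staining locates the protein but cannot establish mutagenesis.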